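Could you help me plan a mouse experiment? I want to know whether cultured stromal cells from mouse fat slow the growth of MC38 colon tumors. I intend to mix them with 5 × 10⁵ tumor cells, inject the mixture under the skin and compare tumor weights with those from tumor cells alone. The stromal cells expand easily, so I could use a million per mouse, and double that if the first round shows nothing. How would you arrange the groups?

I would add a group with far fewer stromal cells, and drop the plan to double the dose.

When fresh marrow stromal cells are co-injected with B16 melanoma under the skin of mice, one stromal cell per ten tumor cells reduces growth. Equal numbers reduce it only slightly, and two per tumor cell give growth like that of tumor cells alone. Your million cells would put you at two per tumor cell. That weakening isn't established for cultured fat stroma or MC38, so you should neither assume it nor rule it out. If it does apply, your plan would make active cells look inactive, and doubling would take you further from a working dose.

Results differ between labs even for the melanoma setup, so make your first round a check of the pattern.

1. Give every mouse the same 5 × 10⁵ MC38 cells. Change the ratio only through the stromal cells, since either the ratio or their absolute number could be what matters.
2. Make one stromal preparation and use it for both doses.
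3. Inject one group with tumor cells alone, a second with tumor cells plus 5 × 10⁴ stromal cells, and a third with tumor cells plus 10⁶ stromal cells. The mixtures contain 0.1 and 2 stromal cells per tumor cell.
4. Weigh the tumors at about two weeks. Look for smaller tumors rather than missing ones, because the suppression in melanoma is partial.
5. Compare the low-dose group with each of the others. If its tumors are smaller than both, the pattern holds in your system, and you should continue at the low dose.

If the million cells already suppress growth, it is fine to keep that dose. If they do nothing, let the group given 5 × 10⁴ cells decide your next move.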